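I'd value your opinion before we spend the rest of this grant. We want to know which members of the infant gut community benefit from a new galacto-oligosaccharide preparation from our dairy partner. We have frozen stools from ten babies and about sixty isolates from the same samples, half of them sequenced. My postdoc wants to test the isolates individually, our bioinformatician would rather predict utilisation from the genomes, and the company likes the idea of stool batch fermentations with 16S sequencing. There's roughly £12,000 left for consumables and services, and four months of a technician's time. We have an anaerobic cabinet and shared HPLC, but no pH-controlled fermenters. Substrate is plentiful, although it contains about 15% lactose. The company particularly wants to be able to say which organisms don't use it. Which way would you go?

I'd go with your postdoc, adding HPLC and a small stool experiment. Only direct testing supports "doesn't use it". Genomes predict GOS use poorly because beta-galactosidases are so widespread, and 16S shifts mix direct use with cross-feeding and acid sensitivity.

Deal with the lactose first. Test all sixty isolates on 0.5% preparation, 0.075% lactose to match its contribution, no sugar, and glucose or another sugar they grow on. Use a low-background medium such as yeast-Casitone (YCFA without its fatty acids), washed inocula and three independent runs, reading OD and pH at 24 and 48 hours. Run a different base, such as glucose-free Reinforced Clostridial Medium, in parallel with its own controls. One medium may hide oligosaccharide use even when glucose growth is strong. How often that happens with GOS is uncertain, but the company's claim rests on the negatives. Freeze all supernatants.

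Run HPLC on the apparent negatives, borderline cases and representative users beside uninoculated medium, checking first that it resolves the GOS fractions. GOS loss with extra growth or acid in either medium makes an isolate a user. Report "use not detected" only if its positive control grows and the GOS peaks remain intact in both media while a known user consumes them. Word the claim by strain and conditions.

Then ferment the ten stools for 24 hours in well-buffered medium with the preparation, matched lactose or no sugar, pairing 16S with total qPCR. This shows who benefits in competition, although freezing will have lost some organisms.

I'd allow roughly £5,000 and ten weeks for isolates and HPLC, £3,500 and four weeks for stools, and £2,000 for the remaining genomes to help explain the results, keeping the rest for repeats. If that gets tight, limit the second medium to the apparent negatives.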